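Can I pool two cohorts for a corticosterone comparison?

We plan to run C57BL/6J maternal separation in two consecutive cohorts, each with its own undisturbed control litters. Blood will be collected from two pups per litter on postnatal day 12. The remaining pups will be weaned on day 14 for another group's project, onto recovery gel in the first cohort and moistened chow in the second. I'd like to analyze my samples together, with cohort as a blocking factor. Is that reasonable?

Best answer: A corticosterone value reflects what a pup has experienced up to the moment its blood is drawn. For your animals, that means nursing, life in the home cage, any daily separations and the collection itself.

Food becomes a problem when separated C57BL/6J pups are weaned on day 14 and sampled on day 21. After that week, pups given only recovery gel weigh less and have elevated corticosterone, while pups given moistened chow are close to dam-reared controls. Pooling those samples would mix two different treatments.

Your blood is collected on day 12, two days before either food is offered. What the littermates eat afterward cannot affect it, so you need no extra diet groups and no change to the feeding arrangements.

Collect at a consistent time of day and a fixed point in the separation schedule, and spread both groups across your assay plates. Average the two pups from each litter, since the litter receives the treatment. Then analyze the cohorts together, with rearing group and cohort in the model, just as you proposed.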